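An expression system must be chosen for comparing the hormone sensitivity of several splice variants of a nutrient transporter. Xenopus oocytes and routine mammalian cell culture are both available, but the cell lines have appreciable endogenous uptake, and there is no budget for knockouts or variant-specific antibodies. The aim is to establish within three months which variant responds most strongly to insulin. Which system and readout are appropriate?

I would use Xenopus oocytes and measure radiolabelled substrate uptake with and without insulin. Their background is usually low, and injecting each cRNA separately removes the need for variant-specific antibodies.

Inject 10 to 25 ng into defolliculated stage V or VI oocytes and allow two to three days for expression. Treat with vehicle or 1 µM insulin for 30 minutes, then measure uptake within its linear range. Unless your transporter needs external K⁺, do both steps in K⁺-free ND96 (replace KCl with NaCl), since even 2 mM K⁺ can mask the insulin response. Use 10 to 15 oocytes per condition from each of at least three frogs, running all variants together. Subtract uptake by matching water-injected controls, since insulin can stimulate endogenous transport too. Removing K⁺ can shift baselines unequally and change the ranking, so run ordinary ND96 alongside and compare both absolute increments and fold stimulation. Then run dose responses from about 1 nM to 10 µM.

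Titrate the cRNA, because overexpression can mask regulation. A shared extracellular HA tag lets one inexpensive antibody report surface expression, provided tagging preserves transport.

Spend the first fortnight confirming that at least one variant responds, with phospho-Akt as a positive control. Insulin acts largely through IGF-1 receptors in oocytes, so if signalling is weak even without K⁺, try IGF-1 or coexpress the human insulin receptor.

If Akt responds but transport does not, switch to tagged variants in mammalian cells and measure surface HA by ELISA, which avoids endogenous uptake. This is also a good way to confirm your winner, as oocyte trafficking may differ and K⁺-free medium is unphysiological.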